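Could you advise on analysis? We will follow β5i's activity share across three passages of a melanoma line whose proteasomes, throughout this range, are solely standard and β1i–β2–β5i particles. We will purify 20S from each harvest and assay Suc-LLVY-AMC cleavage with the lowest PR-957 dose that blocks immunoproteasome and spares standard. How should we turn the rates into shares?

Any conversion assumes that a dose fixed on your reference also works on the sample. Where some targets have a higher threshold, they are wrongly counted as nonresponders. With PR-957, that concern attaches to the β1–β2–β5i intermediate, which needs extra inhibitor and can inflate the apparent β5 share.

Your line does have intermediates, but only the kind carrying β1i, which does not share that extra requirement. With β1–β2–β5i absent, the ordinary calibration applies.

Go ahead at your planned dose. For each harvest and both references, calculate I = 1 − treated rate/vehicle rate. The β5i share is (I_sample − I_standard)/(I_immunoproteasome − I_standard). Average technical wells within each harvest, plot the result against passage, and label it as a share of activity.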